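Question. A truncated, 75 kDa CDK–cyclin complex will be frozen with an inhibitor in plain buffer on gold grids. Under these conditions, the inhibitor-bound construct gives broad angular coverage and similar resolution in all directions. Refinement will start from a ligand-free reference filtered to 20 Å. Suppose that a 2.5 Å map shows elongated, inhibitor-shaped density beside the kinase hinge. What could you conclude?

Model answer. Reference bias cannot explain the density, because the starting map contains neither ligand nor fine detail.

An elongated feature in a reconstruction from thin ice does invite a question about missing views. When particles favour one pose, probably through adhesion to the air–water interface, density stretches along the viewing direction. Small CDK–cyclin complexes can be badly affected, and may need a peptide additive before freezing.

That distortion requires poorly sampled directions, however, and this sample has broad coverage and even resolution. The shape can therefore be read normally, with no additive or tilted collection. I would conclude that the inhibitor binds at the hinge in this construct. I would fit it, refine with suitable geometric restraints, check its contacts and report the pose as far as the local density supports it.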